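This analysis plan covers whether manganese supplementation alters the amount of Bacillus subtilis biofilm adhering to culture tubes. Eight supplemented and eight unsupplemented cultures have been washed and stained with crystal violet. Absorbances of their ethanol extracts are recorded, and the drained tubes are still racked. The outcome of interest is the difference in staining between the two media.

Each absorbance reflects the dye bound multiplied by the share that ethanol released. If manganese lowers that share, extra staining could go undetected however closely replicates agree. We will therefore extract every tube again for one hour with an equal volume of 10% (v/v) acetic acid and read it at 570 nm against that solvent. Blank-corrected readings will be converted to dye masses using standards in each solvent. We will compare both fractions and their sum, declaring staining unchanged only if the confidence interval for the difference in sums excludes meaningful effects.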